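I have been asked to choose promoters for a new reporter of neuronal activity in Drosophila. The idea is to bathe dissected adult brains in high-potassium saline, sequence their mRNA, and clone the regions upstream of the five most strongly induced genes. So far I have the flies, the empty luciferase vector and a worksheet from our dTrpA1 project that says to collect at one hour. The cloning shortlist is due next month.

My shortlist depends on what has risen by collection, and that worksheet was written for thermogenetic firing. Potassium brings activity genes up more slowly. After an hour, hr38 would be up just two- to threefold and most hits would be stress genes, so I could end up building a stress reporter.

I will therefore lyse after 90 minutes of continuous KCl and rank genes against 90-minute saline brains, using fresh brains to reveal incubation effects. Support for this timing is limited, so I will check hr38 before sequencing and confirm candidates with dTrpA1 before cloning.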